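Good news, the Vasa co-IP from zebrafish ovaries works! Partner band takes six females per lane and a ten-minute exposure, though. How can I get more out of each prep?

Nice result! Your best gain is probably starting with less yolk. Vasa is most concentrated in early oocytes, while much of an adult ovary's protein is yolk from late ones. Use juvenile females at roughly six to ten weeks, or dissociate adult ovaries with collagenase and keep what passes through a mesh of about 300 µm.

Then I would try these, in order:

- Blot the input, pellet and unbound fractions. Vasa in the pellet calls for brief sonication and a gentler spin, since germ granules sediment easily. Unbound Vasa calls for more antibody and beads.
- If Vasa recovery is good but the partner is faint, lyse and wash with 1 mM EDTA and no magnesium or ATP. Vasa needs magnesium to hydrolyze ATP, so chelation may stall partner release. This is uncertain in zebrafish, so compare it with your current buffer and an EDTA-free one containing 1 to 2 mM AMP-PNP and 3 mM magnesium chloride, which favors the RNA-clamped complex. Include RNase inhibitor throughout.
- Keep the lysate concentrated, avoid the lipid layer, bind for one to two hours at 4 °C and wash quickly three times.
- Elute in 15 to 20 µL and load it all. Cut the membrane to probe both proteins if their sizes allow.

The easiest immediate improvement is a high-sensitivity ECL substrate, which you can try on your existing membrane. For the next prep, run one and two females' worth alongside a matched IgG control to see how low you can go.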